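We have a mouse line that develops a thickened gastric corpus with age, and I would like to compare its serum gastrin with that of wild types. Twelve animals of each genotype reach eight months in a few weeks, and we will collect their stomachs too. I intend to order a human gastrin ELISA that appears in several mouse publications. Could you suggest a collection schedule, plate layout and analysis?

The most valuable addition is serum from mice already known to have high gastrin. A human kit can give an excellent curve yet miss a real elevation in mice, leaving you with a convincing false negative. Evidence of this is limited and does not implicate every kit, so test yours as follows.

1. Choose a mouse-validated radioimmunoassay if you can get one. Otherwise, arrange access to one as a fallback.

2. Obtain sera from about four established hypergastrinaemic mice, such as mutants unable to secrete acid, and four matched normals. Sustained, strong proton pump inhibition will serve if you confirm that acid was suppressed.

3. Match ages within each comparison and fast everyone for the same time. Put blood straight on ice, spin it cold and store aliquots at −80 °C, keeping some unthawed.

4. Allow 48 wells for study duplicates, 16 for control duplicates, 16 for standards and blanks, and 16 for spikes and serial dilutions. Take a high mouse serum down into the normal range, because seeing an enormous rise does not guarantee seeing a doubling.

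5. Examine the controls first. Compute exp(mean ln positive − mean ln normal), and back-transform the Welch interval from the log scale. You want clear separation of roughly the size expected for that model.

6. If separation is absent or strongly compressed, declare the plate uninformative and move to the radioimmunoassay. Good technical checks cannot overrule this, as human spikes do not test mouse recognition and cross-reacting material can dilute linearly.

7. If the controls pass, calculate the mutant to wild-type ratio and interval in the same way.

8. Count parietal cells per gland at matched corpus sites, or measure maximally stimulated acid output, for which luminal pH is a poor substitute. If capacity is reduced but gastrin looks normal, confirm with a second assay.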